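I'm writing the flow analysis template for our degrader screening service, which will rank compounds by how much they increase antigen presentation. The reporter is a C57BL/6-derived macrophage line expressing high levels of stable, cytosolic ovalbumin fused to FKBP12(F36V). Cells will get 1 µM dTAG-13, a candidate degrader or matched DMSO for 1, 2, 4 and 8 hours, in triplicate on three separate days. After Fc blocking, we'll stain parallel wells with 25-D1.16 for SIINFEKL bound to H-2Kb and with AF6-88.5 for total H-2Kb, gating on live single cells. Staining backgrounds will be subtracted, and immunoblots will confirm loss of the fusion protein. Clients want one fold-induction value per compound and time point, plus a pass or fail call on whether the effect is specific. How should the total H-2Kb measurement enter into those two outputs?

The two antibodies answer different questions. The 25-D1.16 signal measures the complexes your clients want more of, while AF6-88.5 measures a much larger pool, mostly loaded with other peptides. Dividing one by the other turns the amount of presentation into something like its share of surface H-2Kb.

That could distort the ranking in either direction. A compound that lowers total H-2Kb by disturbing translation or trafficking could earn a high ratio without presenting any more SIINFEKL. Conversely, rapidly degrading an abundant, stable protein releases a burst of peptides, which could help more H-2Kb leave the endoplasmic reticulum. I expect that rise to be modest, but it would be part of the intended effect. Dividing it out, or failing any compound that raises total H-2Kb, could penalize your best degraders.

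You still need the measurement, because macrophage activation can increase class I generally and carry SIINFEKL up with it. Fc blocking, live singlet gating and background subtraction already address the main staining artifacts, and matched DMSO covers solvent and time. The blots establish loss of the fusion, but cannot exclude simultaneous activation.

Can total H-2Kb tell activation from successful degradation, though? Both could raise it, and I do not know how far extra peptide alone would push it in this line. Any cutoff based on it therefore risks failing a good degrader. Specificity needs a comparison that ovalbumin peptides cannot affect, and the parental line without the fusion provides one.

I would report total H-2Kb as its own fold change and keep it out of both outputs. Calculate induction as background-subtracted 25-D1.16 fluorescence divided by that of DMSO at the same time on the same day, then take the geometric mean across days.

Treat parental cells in parallel, and stain both lines for H-2Db, which does not present SIINFEKL. Pass a compound when the fusion is lost and SIINFEKL presentation rises reproducibly, while H-2Db and parental class I stay within DMSO variation. A rise in total H-2Kb confined to the reporter is compatible with a pass. If the DMSO 25-D1.16 signal is barely above background, report induction as a lower bound.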